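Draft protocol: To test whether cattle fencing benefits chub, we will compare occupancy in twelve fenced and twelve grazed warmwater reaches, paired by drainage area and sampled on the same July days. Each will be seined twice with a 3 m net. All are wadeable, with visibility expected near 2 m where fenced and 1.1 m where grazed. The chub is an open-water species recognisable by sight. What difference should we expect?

Comments: Reviewers will ask whether stream size or season confounds the comparison, but the pairing and shared dates address that.

More troubling is that the groups differ in a condition that affects finding the animal. Whenever that happens, a difference in detection can pass for a difference in presence. Choosing a technique that seems indifferent to the condition only helps if it really is.

A seine seems indifferent to clarity, yet it detects less in cloudier water. Expect missed chub in both groups, and proportionally more in grazed reaches, which could exaggerate or create a benefit of fencing. The true benefit can't be predicted from this plan.

Snorkeling also loses detection as clarity falls, but tends to outperform a small seine even near 1 m, possibly because chub evade nets. It often gives two to three times the detections. Change the method and account for clarity as follows.

1. Measure horizontal visibility at every visit, and snorkel both groups wherever it exceeds 1 m.
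2. Search 100 to 200 m in good daylight, moving upstream at about 2 m per minute.
3. Visit at least twice, recording clarity, depth, velocity and temperature.
4. Fit an occupancy model in which detection depends on those measurements, including depth squared, and judge fencing from the estimated occupancy and its uncertainty.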